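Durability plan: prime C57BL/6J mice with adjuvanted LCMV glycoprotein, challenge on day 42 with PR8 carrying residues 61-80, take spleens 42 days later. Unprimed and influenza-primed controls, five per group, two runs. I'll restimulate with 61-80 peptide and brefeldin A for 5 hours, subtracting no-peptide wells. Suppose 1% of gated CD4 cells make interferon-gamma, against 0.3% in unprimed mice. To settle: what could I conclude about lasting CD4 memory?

The comparison is between mice that met the epitope twice and mice that met it only during infection. The 0.3% in unprimed animals therefore represents primary memory, and six weeks after challenge is well beyond the effector peak and viral clearance.

The peptide and its solvent could in principle stimulate cells nonspecifically. No-peptide wells remove spontaneous cytokine production and, if solvent-matched, any vehicle effect. A peptide contaminant would need to activate an extra 0.7% of CD4 cells selectively in primed mice, which is implausible. Naive cells make almost no interferon-gamma in five hours, and there is no time for meaningful expansion.

Brefeldin A blocks delivery of new class II molecules to the surface as well as cytokine secretion. However, this peptide can load directly onto existing surface I-Ab on splenic presenting cells, and five hours of exposure causes little toxicity. Any modest loss of sensitivity should affect both groups similarly. Spleen dissociation can also cost some fragile cells, particularly follicular helpers, but selective losses are unlikely to create a threefold difference in interferon-gamma producers.

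The result would support the conclusion that glycoprotein priming leaves a roughly threefold higher frequency of splenic, GP61-80-specific, interferon-gamma-producing memory CD4 cells 42 days after challenge than infection alone does. Total CD4 counts would convert this to cells per spleen. The conclusion covers Th1-type memory at that time point, while follicular helper memory, lung-resident cells, the rate of decay and protection would require separate measurements.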